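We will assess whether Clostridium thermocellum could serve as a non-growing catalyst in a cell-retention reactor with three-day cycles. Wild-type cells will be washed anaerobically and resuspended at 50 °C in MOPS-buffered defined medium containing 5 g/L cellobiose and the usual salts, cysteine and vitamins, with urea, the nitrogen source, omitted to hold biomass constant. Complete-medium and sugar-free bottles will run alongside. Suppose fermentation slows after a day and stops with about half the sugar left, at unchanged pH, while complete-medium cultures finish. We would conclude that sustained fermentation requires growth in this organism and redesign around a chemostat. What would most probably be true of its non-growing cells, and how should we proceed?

Unchanged pH argues against acid arrest, and products from 2.5 g/L cellobiose should be harmless, especially when the complete cultures finish. Those cultures also show that 50 °C is workable. Starved cells could lyse or lose enzymes they cannot replace, so I can't dismiss that. But does omitting urea remove only the ability to grow? It also removes the source of ammonium, and washing depletes what the cells brought with them.

That matters because of how this organism makes pyruvate. It lacks a conventional pyruvate kinase and converts phosphoenolpyruvate through pyruvate phosphate dikinase and the malate shunt. Both the dikinase and its malic enzyme are strongly activated by ammonium. As residual ammonium is assimilated, both routes could slow even in intact, otherwise competent cells. Cysteine might release a little, but I wouldn't count on enough, and I'm assuming the salts contain none, since urea is the nitrogen source. The complete medium supplies growth and enzyme activator together, while the sugar-free bottles test neither, so these controls cannot separate the explanations.

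To separate them, I would split stalled cultures and add a few millimolar ammonium chloride or matched sodium chloride, with protein synthesis blocked in both by thiamphenicol at a dose shown to stop growth. Prompt recovery of sugar consumption and product formation at constant cell protein would show that growth is unnecessary. No recovery would be less decisive, since starvation may already have done damage, so I would run the same pair on freshly washed cells for the full three days.

I think it more likely than not that non-growing cells can keep fermenting if they have ammonium, though I'm much less sure they will last a whole cycle. I would hold off on the chemostat, run that comparison, and, if ammonium sustains activity, keep it in the reactor feed and restrict growth another way.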